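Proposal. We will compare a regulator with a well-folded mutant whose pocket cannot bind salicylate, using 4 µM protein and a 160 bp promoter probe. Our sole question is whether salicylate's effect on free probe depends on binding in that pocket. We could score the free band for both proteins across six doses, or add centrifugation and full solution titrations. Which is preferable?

Review. One reading here covers several possible processes, which inflates any single process credited with it. Pelleted Gag protein, for instance, can overstate virus-like particle formation, probably because aggregates sediment too. In a shift assay, a ligand that prevents precipitation frees probe and can be mistaken for one that lowers affinity.

That may happen here, but it cannot change your answer. Release and solubilization through the pocket both require salicylate to bind there, and that requirement is all you are testing. Take the first option. Run the proteins side by side with equal probe, and if only wild type responds, report that the rise in free probe depends on the pocket.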